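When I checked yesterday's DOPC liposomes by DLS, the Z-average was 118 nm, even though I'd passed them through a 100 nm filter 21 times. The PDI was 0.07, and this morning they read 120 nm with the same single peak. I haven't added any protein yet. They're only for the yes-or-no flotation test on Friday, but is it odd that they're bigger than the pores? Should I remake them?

No, that isn't odd, and there's no need to remake them. A Z-average of about 110 to 130 nm is normal for DOPC extruded through 100 nm pores. Fluid vesicles deform as they squeeze through, and DLS weights its average toward the larger ones because they scatter more light. A PDI of 0.07 means a narrow distribution, and 118 versus 120 nm is ordinary measurement variation.

Here is how I'd get them through Friday's test:

1. Store them at 4 °C in the dark, tightly capped and under argon or nitrogen if you have it. They should be good for about a week. Don't freeze them, as that changes their size.

2. Check that the suspension looks the same on the day. Another DLS run is optional, and I'd only remake them for new cloudiness, a substantial size increase or a PDI climbing past about 0.2.

3. Spin your protein beforehand to remove aggregates. If you don't have established conditions, about 1 µM protein with 1 mM lipid for 30 minutes at room temperature is a reasonable start.

4. Make the gradient solutions in your assay buffer, including any cofactor needed for binding, so the protein doesn't let go on the way up.

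5. Run a protein-only tube to show that it stays at the bottom without liposomes, then compare equal proportions of the top and bottom fractions on a gel.

If the answer comes back as no, bear in mind that many peripheral proteins need anionic lipid and ignore pure DOPC. In that case, the next batch to try would contain 20 to 30% DOPS, or your protein's suspected target lipid.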